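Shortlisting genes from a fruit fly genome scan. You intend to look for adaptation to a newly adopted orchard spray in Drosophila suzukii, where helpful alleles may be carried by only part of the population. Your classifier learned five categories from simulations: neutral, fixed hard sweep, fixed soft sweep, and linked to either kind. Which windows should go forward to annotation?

The usual first move is to keep hard and soft calls. In simulated mosquitoes, that loses most unfinished hard sweeps, which are mainly labeled linked and only occasionally soft. Flies may behave likewise, though reports vary from lab to lab.

Check by classifying centered hard sweeps simulated under your flies' history to frequencies of 0.3, 0.6 and 0.9, with fixed and neutral controls. If many are missed, retrain with partial hard, partial soft and two matching linked classes, which cheaply restores most in mosquito simulations. Annotate from the retrained model if held-out detection improves and the controls hold steady.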